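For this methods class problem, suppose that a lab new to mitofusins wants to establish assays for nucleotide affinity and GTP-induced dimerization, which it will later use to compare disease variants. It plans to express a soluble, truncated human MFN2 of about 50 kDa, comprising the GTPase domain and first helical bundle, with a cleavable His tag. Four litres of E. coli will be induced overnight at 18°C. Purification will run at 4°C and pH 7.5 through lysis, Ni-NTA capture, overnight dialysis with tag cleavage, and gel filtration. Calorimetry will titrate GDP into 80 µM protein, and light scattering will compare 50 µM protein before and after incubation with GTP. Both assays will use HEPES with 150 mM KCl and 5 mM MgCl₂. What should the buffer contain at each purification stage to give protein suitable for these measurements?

We could simply carry HEPES, salt, magnesium and reductant throughout, as is usual for a GTPase, so let's consider what might go wrong. The construct lacks the membrane anchor, so we shouldn't need detergent. Cleavage deals with the tag, and gel filtration removes imidazole and large aggregates.

Both assays, though, assume that we start with nucleotide-free monomer, and nothing here establishes that. Our protein folds in cells rich in GTP and GDP. Dynamin relatives generally bind nucleotide weakly, which favours its loss during dialysis, but a dimer closed over its active sites could retain it, and magnesium might stabilize that state. We could then get a tidy titration of only the vacant sites, or little response to GTP because some protein was already dimeric. Variants might later seem to differ merely through what they carried along.

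Withholding magnesium costs nothing, and chelation fits into the dialysis we already plan, provided EDTA stays off the nickel column.

So we would lyse in 50 mM HEPES, 400 mM NaCl, 20 mM imidazole, 5% glycerol and 0.5 mM TCEP, with EDTA-free protease inhibitors and no magnesium. We would wash in the same buffer with 30 mM imidazole and elute with 300 mM. Cleavage and dialysis would use 20 mM HEPES, 300 mM KCl, 5% glycerol, 0.5 mM TCEP and 2 mM EDTA. Gel filtration would restore magnesium, using 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 0.5 mM TCEP, which also serves for dissolving the assay nucleotides. Everything stays at pH 7.5, with no nucleotide added during purification.

We would keep only the monomer peak, and check that the supernatant from a denatured aliquot lacks nucleotide absorbance near 260 nm. We can be fairly confident of obtaining empty monomer, though less sure that EDTA will have been necessary.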